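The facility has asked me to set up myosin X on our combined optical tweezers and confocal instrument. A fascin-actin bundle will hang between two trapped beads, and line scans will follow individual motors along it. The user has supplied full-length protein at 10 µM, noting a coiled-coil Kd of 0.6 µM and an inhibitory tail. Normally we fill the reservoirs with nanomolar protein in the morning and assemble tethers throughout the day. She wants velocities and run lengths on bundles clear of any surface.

Our morning fill is what needs to change. Her stock is roughly 84% dimer, whereas the equilibrium value at 7 nM is roughly 2%. Hours in a reservoir could cost us nearly all the dimers.

It would be equally mistaken to read that 2% as proof that she needs an engineered construct. Just after dilution there could be about forty times as many dimers, with the surplus fading as exp(−k_off·t). The Kd leaves that rate open, and a generic on-rate is too crude to settle it. In ordinary chambers, promptly loaded full-length myosin X walks without cargo or a zipper. Its tail inhibition leaves enough molecules active.

Here is how I will adapt that to our instrument.

1. I will verify that her fluorescent tag cannot self-associate and sits away from the tail.
2. The motor will stay at 10 µM while I align the optics, catch beads and secure a bundle in the buffer channel.
3. With the tether waiting, I will dilute to 7 nM in buffer with 50 mM KCl and 1 mM ATP, start a timer, and inject at once through the shortest available line. Each loading will use a new dilution.
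4. I will move the bundle into the motor channel, stop the flow, and scan 5–10 times per second for a few minutes. Near 30 °C, I expect runs of around 2 µm lasting about three seconds.
5. I will tally runs per bundle length per minute against the timer, limiting illumination so that bleaching does not mimic dimer loss.
6. I will repeat with solution diluted that morning. Fewer runs would point to dimers surviving from the stock.

The dimer lifetime has not been measured, and our tubing may be too slow. If nothing moves, I will load a fresh dilution by hand into a simple chamber before blaming her protein.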